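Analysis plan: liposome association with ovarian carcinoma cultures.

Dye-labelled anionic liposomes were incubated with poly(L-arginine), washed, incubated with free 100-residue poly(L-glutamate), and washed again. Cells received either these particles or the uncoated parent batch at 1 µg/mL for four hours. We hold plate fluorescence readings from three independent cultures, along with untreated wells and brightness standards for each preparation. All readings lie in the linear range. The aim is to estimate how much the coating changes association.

We will make the ordinary comparison at equal dose. Poly(L-glutamate) can shield liposomes from cells when its chains are densely tethered by one end. Ours are adsorbed over a polycation, an arrangement expected to increase association, so no compensating dose increase is needed.

For each culture, we will subtract the untreated reading, divide by particle brightness, and calculate the ratio of coated to uncoated signal. We will report the geometric mean ratio with a confidence interval calculated on the log scale, describing it as surface binding and uptake combined.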